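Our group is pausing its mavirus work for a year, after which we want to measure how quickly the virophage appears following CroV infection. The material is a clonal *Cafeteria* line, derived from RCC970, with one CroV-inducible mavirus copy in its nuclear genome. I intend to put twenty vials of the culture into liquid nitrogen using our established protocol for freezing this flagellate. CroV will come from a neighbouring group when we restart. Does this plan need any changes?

The usual way to pause virus work is to freeze the stock, and its flaw with mavirus is that free particles lose all their infectivity on freezing and thawing. A lab that saves only frozen filtrate loses its isolate. Your mavirus, however, is in the nuclear genome of a cloned host. It will be stored with the rest of the cell's DNA, and no free particle has to survive. Ordinary cell banking is right.

1. Grow a healthy culture without CroV, and confirm by qPCR that it contains the mavirus polymerase B gene.
2. Freeze the twenty vials by your established protocol, with the normal cryoprotectant and cooling rate. You need no additional integration or cloning.
3. Keep the culture growing while you thaw a test vial and check that the cells recover.
4. Infect replicate cultures from that vial with CroV at a multiplicity of infection of 0.01–0.1. Treat unmodified RCC970 the same way as a negative control.
5. When at least 90% of the cells are dead, filter each lysate twice through 0.22 µm.
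6. The first harvest tends to be small, so amplify it once in unmodified RCC970, using a multiplicity of 0.01 or less for mavirus and 0.1 for CroV.
7. Confirm that the product multiplies with CroV and fails to multiply without it, and verify its sequence.

Any filtrate you make along the way belongs at 4 °C, for use within about two weeks. When you restart, repeat the recovery check before collecting time courses, as you would for any bank that might have deteriorated in storage.

Go ahead and freeze the line as planned, and retire the growing culture once the test vial has yielded infectious mavirus.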